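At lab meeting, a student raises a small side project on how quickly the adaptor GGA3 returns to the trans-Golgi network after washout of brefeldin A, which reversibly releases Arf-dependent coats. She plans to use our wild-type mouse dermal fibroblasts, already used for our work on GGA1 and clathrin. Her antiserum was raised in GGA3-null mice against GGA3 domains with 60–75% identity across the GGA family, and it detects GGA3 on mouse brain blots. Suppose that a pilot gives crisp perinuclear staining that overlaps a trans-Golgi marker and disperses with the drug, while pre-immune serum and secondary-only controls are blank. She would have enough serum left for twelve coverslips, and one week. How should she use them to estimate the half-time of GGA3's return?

The obvious use of twelve coverslips is a dense washout series. That assumes the fibroblast staining is GGA3, which has not been measured. A brain blot shows recognition of denatured protein in another tissue, where GGA3 may be much more abundant.

If the assumption is false, the likeliest source is GGA1 or GGA2. Identity of 60–75% leaves room for shared epitopes, and these cells are already used to study GGA1. Both relatives occupy the trans-Golgi network and depend on Arf, so either could reproduce the pilot. Blank pre-immune and secondary-only controls exclude background, including from the anti-mouse secondary, but say nothing about cross-reactive antibodies induced by immunization.

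There is a real argument on the other side. The immunized null mice still made GGA1 and GGA2, so tolerance should favor antibodies unique to GGA3. However, B-cell tolerance to scarce intracellular proteins is often incomplete, and the foreign parts of GGA3 could recruit T-cell help for B cells recognizing shared surfaces. The serum may well be specific, but cross-reaction remains a substantial risk, and it would yield a convincing curve for the wrong protein. Blocking with the immunogen would not settle this, because it would remove cross-reactive antibodies too.

The discriminating test is to remove GGA3 from the cells. Null fibroblasts would be ideal, but none are stated to be in culture, and deriving them could consume the week. Knockdown fits in about three days.

Two coverslips should therefore go first to GGA3 and control siRNA, stained and imaged identically, with depletion confirmed by quantitative PCR to spare serum. If the Golgi signal largely disappears, the other ten cover untreated cells and washout at roughly 0, 1, 2, 4, 7, 10, 15, 30 and 60 minutes. Golgi enrichment over cytoplasm, measured across many cells, then gives a provisional half-time from one experiment. If the signal persists, the remaining serum should be saved, since no half-time from it could yet be assigned to GGA3.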